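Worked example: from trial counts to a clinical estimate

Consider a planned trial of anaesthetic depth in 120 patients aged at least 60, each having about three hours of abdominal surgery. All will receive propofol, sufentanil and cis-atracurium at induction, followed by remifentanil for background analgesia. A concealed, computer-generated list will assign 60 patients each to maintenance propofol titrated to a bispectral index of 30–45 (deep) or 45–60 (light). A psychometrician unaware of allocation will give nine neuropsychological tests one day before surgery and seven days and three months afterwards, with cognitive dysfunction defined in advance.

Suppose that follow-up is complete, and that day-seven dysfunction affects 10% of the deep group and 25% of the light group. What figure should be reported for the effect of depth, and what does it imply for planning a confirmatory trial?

A patient in either arm receives the same induction drugs, then spends about three hours at the assigned depth, with the deep group's brains exposed to more propofol. Once the infusion stops, brain concentrations fall within minutes, and drug returning from fat is cleared over the following hours to days. Lingering sedation could impair testing early on, but it should be negligible by day seven and would tend to disadvantage the deep group. It cannot plausibly explain that group's better result.

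During surgery, the brain might not be at the depth displayed, because muscle activity and neuromuscular blockade influence the bispectral index. Both arms share the same drug regimen, however, and the index tracks propofol reasonably well. Drift across the boundary at 45 would tend to dilute the contrast. The light range is still ordinary general anaesthesia with opioid cover, so the comparison remains a valid test of two titration policies.

The more consequential limitation is that the estimate rests on 6 of 60 patients against 15 of 60. One or two different outcomes would move the confidence interval across no effect, and a confirmatory trial sized on the observed difference could easily be too small.

The figure to report is an absolute reduction in day-seven dysfunction of 15 percentage points with deep anaesthesia, with an approximate 95% confidence interval of 2 to 28 points. The relative risk is 0.40 (approximately 0.17 to 0.96), and the number needed to treat is about seven. This does not establish benefit at three months. Confirming 25% against 10% at two-sided 5% significance requires roughly 100 patients per arm for 80% power, or 135 for 90%. Planning for a smaller but worthwhile effect, such as 25% against 15%, is safer and requires roughly 250 per arm for 80% power, before losses.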